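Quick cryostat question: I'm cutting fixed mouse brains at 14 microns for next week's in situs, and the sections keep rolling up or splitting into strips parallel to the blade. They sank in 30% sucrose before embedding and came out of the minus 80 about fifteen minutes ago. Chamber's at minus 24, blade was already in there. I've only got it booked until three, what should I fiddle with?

Your block is most likely still too cold. Fifteen minutes out of the minus 80 leaves the center brittle, which gives you those splits parallel to the blade. Set the chamber to about minus 18, along with the specimen head if it has its own control, and give it another 20 to 30 minutes. Put the other brains you're cutting today in now too.

For a quick test, hold a gloved thumb on the block face for a few seconds and cut again. If the next section or two improve, it's temperature. Once it has warmed, trim past the cracked surface and use a slow, steady stroke. Try minus 16 if it still shatters, or go colder if sections start bunching.

If warming makes no difference, tighten the chuck, blade and holder, check that the block is firmly attached, and move to a fresh stretch of blade. For any remaining curl, clean the anti-roll plate and set it parallel to and just beyond the edge, or guide the OCT border with a chilled brush.

Collect on Superfrost Plus slides, let them dry, and store at minus 80 in a sealed box with desiccant. Practice on a region you don't need, and if three o'clock comes first, cover the cut face with OCT and refreeze it for another session.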